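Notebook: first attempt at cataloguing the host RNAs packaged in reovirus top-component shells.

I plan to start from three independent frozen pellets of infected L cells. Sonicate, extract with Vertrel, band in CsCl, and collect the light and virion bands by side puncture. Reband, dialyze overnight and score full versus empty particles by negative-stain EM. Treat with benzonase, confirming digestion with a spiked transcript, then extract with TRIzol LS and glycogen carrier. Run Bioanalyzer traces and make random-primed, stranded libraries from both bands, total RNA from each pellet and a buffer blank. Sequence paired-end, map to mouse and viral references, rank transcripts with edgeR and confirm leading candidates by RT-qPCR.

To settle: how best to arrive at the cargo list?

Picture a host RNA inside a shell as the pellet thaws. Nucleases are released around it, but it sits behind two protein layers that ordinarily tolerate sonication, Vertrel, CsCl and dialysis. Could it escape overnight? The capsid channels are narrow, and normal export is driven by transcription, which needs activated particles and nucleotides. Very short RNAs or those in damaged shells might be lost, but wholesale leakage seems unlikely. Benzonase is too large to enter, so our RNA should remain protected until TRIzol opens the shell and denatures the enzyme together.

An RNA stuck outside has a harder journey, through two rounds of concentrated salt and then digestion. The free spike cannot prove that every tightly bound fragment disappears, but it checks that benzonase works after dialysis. What about an RNA that never met a shell, but is wrapped in cellular protein? Top component bands near the density of protein itself, so protein-rich complexes that survive Vertrel could settle there, return there on rebanding and shield their RNA while the naked spike disappears. Only a little needs to survive, because nearly empty shells hold so little RNA that a trace of background could dominate the library.

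Would any planned comparison expose it? The buffer blank contains no cell material, the virions come from another density, and total RNA shows what the cell contained rather than what survives purification. RT-qPCR would confirm a contaminant as readily as cargo. We need to see what reaches the same position when there are no capsids.

I would add three mock-infected pellets with equal cell numbers, process them identically and collect at both band positions even if nothing is visible, recording RNA yields. We then use edgeR to list host transcripts enriched over the matching mock fraction, starting at eightfold with adjusted p below 0.01. Those are candidate cargo. Anything unenriched, including abundant rRNA, is indistinguishable from background.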